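A protein chemist would naturally assume that inserting an unnatural amino acid requires the engineered enzyme that loads it onto transfer RNA. Yet tobacco cell extract can insert azido-phenylalanine without that enzyme, probably using its own. Whenever a system contains a substitute for the omitted component, the supposed blank gives a signal.

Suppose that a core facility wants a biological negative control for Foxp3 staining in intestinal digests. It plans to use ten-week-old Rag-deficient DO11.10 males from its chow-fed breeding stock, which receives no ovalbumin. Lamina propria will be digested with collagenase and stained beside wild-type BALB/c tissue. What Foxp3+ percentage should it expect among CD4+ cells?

This blank also rests on an omission from a complex system.

| Role | Extract | Mouse |
|---|---|---|
| Omitted input | Engineered enzyme | Ovalbumin |
| Probable substitute | Host enzymes | Food or microbial antigen |
| Signal in the blank | Finished protein | Gut Tregs |

The control may therefore read high, and a gate drawn above it would discard real Tregs.

The size must be learned from the mice. They can exceed the wild-type lamina propria value of roughly 10–30%, despite negative thymuses and nearly negative spleens. Laboratories report mixed results, so measure each intended tissue on your own diet. If positives appear, confirm that they bear the transgenic receptor, are missing from thymus and decline on purified diet. Set the gate with a fluorescence-minus-one control in the meantime.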